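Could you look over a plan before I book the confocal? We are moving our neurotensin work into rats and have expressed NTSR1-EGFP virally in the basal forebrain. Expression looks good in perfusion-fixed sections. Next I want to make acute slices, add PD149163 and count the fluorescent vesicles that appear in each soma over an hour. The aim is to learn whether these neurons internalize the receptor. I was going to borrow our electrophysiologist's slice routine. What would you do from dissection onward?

Make one change to that routine: keep the slices in the reversible antagonist SR48692 until they go on the microscope. Cutting probably releases neurotensin, so even healthy cells can take up receptors while resting. You would then start with extra vesicles and less surface receptor, and underestimate the drug's effect.

1. Prepare carbogenated cutting solution with (mM) 87 NaCl, 75 sucrose, 25 NaHCO₃, 25 glucose, 2.5 KCl, 1.25 NaH₂PO₄, 0.5 CaCl₂ and 7 MgCl₂. Section at 250 μm and 4 °C.
2. Give the slices 30 minutes in that solution at 33 °C, then store them at room temperature. **Have 1 μM SR48692 present throughout storage.** Including it during the warm period is also sensible.
3. Move each slice, only when its turn comes, into drug-free carbogenated ACSF at 31–34 °C. This contains (mM) 125 NaCl, 25 NaHCO₃, 25 glucose, 2.5 KCl, 1.25 NaH₂PO₄, 2 CaCl₂ and 1 MgCl₂.
4. Take a baseline stack and add 10 μM PD149163. This high concentration can drive internalization despite antagonist carried over in the tissue.
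5. Collect stacks every 15 minutes for an hour, comparing vesicle-sized puncta with that slice's starting count, which will not be zero.
6. Include untreated slices and slices that never leave antagonist. Both should stay level or dip slightly, with stimulated slices pulling away by about 15–30 minutes.
7. Afterward, rinse parts that touched antagonist with 70% ethanol and then water. Replace parts that touched agonist.

These settings come from mouse midbrain, where the benefit is only a qualitative observation, so validate them in rat. Give agonist to some slices recovered without antagonist and compare both their baselines and their responses. If protected cells have bright membranes but respond sluggishly, wash longer. Leftover antagonist could also bias any later work on potency, onset or low doses.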